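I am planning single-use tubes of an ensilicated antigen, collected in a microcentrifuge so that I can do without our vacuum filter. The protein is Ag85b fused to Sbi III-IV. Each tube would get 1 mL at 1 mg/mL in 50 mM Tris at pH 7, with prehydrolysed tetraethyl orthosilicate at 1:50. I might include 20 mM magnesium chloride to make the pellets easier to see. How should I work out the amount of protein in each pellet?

Measure what stays outside the pellet, and replace the Tris. This fusion is poorly captured in Tris despite its basic domain. Magnesium produces more precipitate, but most of the protein is still left in the liquid, so a visible pellet would mislead you. Make the tubes in 50 mM glycine at pH 7.4, where capture is nearly complete.

1. Begin with two protein tubes and a protein-free blank, and read the pH after adding the precursor.
2. Leave them for one hour, spin at 14,500 × g, and save the supernatants.
3. Wash each pellet with 200 µL of water, spin again, and save the washes.
4. Assay both liquids using standards made in the corresponding buffer or water, and correct for the blank.
5. Multiply each concentration by its liquid's volume, and subtract both amounts from the 1 mg added. The remainder estimates the protein in the pellet.

Once the liquids confirm good capture and a test pellet releases intact, active fusion, prepare the remaining tubes in glycine at the same reaction pH.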